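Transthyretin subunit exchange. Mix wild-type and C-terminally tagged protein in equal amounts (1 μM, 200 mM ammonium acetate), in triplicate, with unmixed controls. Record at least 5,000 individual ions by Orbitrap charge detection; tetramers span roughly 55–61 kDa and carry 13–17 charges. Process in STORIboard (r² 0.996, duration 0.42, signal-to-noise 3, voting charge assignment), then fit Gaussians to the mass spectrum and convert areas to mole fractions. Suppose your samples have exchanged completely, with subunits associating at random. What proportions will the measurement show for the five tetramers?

Let's give each of four positions an equal chance of holding either subunit. That puts the solution at 1:4:6:4:1, with masses about 1.5 kDa apart.

Now suppose we measured something different despite clean unmixed controls. Working backwards, we would suspect the step that decides which ions count. A pure sample can lose many ions and still give the correct mass, so those controls would not reveal unequal retention. At 13–17 charges, signals are weak, and the r² cutoff of 0.996 can favour more highly charged ions. Voting could also disadvantage the sparsely populated homotetramers.

How different are our species, though? They share a fold and span only about 11% in mass. If charge scales roughly with the square root of mass, the extremes differ by less than one charge, and neighbours by about 0.2. Their charge distributions therefore overlap heavily, and much of the loss is shared. For illustration, a smooth 25% retention advantage from one extreme to the other gives roughly 6, 24, 37, 26 and 7%. Even a twofold advantage gives about 4, 21, 37, 29 and 9%. We would need severe selection to lose the binomial shape, which is unlikely for such similar ions.

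We should also consider misassignment, since an error of one charge moves a mass by roughly 4 kDa, into the range of other tetramers. But frequent errors would produce satellite peaks in the unmixed controls, so clean controls argue against this. Reprocessing the mixture with a looser r² cutoff and comparing it with the m/z peak counts would check for residual selection.

We should therefore measure approximately 6.25%, 25%, 37.5%, 25% and 6.25% for zero through four tagged subunits. With 5,000 accepted ions, counting uncertainty is roughly 0.3–0.7 percentage points, and processing may add a small skew.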